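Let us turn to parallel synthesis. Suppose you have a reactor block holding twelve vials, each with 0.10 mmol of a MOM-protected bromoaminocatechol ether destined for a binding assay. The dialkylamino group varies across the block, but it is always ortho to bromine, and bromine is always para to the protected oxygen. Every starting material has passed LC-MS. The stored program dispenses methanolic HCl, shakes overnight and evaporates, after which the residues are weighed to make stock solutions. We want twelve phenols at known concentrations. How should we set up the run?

Change the acid in that program before you touch the timer or the thermostat. Every vial contains a ring so electron-rich that its brominated carbon may be protonated, letting halide carry off the bromine. If that halide is chloride, you create a chlorinating mixture, and your assay may receive a blend of bromo, chloro and debrominated compounds. If it is bromide, you release Br₂, which can rebuild the intended molecule. So we match the acid to the halogen on the ring.

Load the substrates as free bases, since hydrochlorides would bring chloride back. Flush any old HCl from the lines and dry them. Delete any addition of an electron-rich scavenger, because it could take up bromine and prevent its return.

Give each vial 1.0 mL of dry methanol and chill the block to −60 °C. With proper ventilation and compatible dispensing equipment, slowly deliver 30 microliters of acetyl bromide per vial. That is about 4 equivalents, and it makes HBr exothermically. Mix cold for 30 minutes and at room temperature for about 12 hours. Check conversion, then evaporate under vacuum through an acid trap. You obtain the hydrobromides directly, with no aqueous extraction.

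Now send every residue for LC-MS. Find the product's ⁷⁹Br ion, look 44 units lower for the chloride's 3:1 pair, and look 78 units lower for the halogen-free arene. Do not settle for proton NMR, where the chloro and bromo compounds have the same aromatic splitting.

Before making stocks, measure the salt stoichiometry by halide or elemental analysis. Side-chain amines and the aniline itself can each hold HBr, so a guessed formula weight can distort your concentrations.

Finally, the support for this method is slender, and the explanation remains a proposal. Pilot a little of each substrate, because one well-behaved member does not vouch for the whole block.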